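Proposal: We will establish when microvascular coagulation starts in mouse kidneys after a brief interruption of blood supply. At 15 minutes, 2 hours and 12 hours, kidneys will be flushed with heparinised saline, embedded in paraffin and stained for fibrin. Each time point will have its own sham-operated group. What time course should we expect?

Review: Surgery itself can provoke clotting, but the matched shams account for that. Less obviously, the target must pass a retention test before being counted, and whatever fails is scored as never having existed. The genome program FALCON-Phase has a logically similar fault: it drops sequence ends that do not align, making real genes look absent.

Here the test is whether a clot stays lodged under flow. I would expect the curve to follow stable deposition, possibly with a flat beginning that you would misread as a delay in coagulation.

In the brains of mice with cerebral malaria, the first coagula are mobile and fleeting, and are probably lost on perfusion. I can only suspect this in kidney, but an onset claim needs an unflushed readout. At the two early times, image fluorescent fibrinogen in the living kidney surface for 15–45 minutes, without heparin and alongside shams. Then flush and stain those kidneys. If the sections lack coagula seen in life, take onset from the imaging.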